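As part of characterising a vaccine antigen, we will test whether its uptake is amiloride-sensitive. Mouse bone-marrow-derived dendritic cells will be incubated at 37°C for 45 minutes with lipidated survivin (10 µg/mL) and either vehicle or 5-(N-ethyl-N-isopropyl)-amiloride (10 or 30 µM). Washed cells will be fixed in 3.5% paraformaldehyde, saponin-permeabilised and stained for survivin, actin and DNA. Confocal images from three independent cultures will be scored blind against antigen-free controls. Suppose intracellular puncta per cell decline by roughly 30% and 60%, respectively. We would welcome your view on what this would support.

I first want to know whether supply or timing distorts the count. Survivin is roughly 17 kDa, so 10 µg/mL is about 0.6 µM. At a rough 0.1–1 pL engulfed per cell, 100,000 cells would drink at most 0.1 µL from hundreds of microlitres, so depletion is unlikely even with some membrane binding. EIPA acts within minutes and macropinosomes form in minutes, both comfortably inside 45 minutes.

Could dying cells explain the decline? That would require roughly 30% and 60% of scored cells to stop taking up antigen through lethal injury. EIPA toxicity at these doses generally takes hours, washing removes detached cells, and the actin and DNA stains would reveal extensive damage. I would expect a minor contribution at most.

Specificity is the more relevant limit. EIPA inhibits sodium–proton exchange, lowering submembrane pH and suppressing actin ruffling, but it can also affect other endocytic traffic. That limits how firmly I can name the route without undermining drug sensitivity.

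I would read the result as dose-dependent, amiloride-sensitive uptake of lipidated survivin, consistent with a substantial contribution from macropinocytosis. The remaining 40% could reflect incomplete inhibition or another route, and puncta counts do not translate directly into antigen mass.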